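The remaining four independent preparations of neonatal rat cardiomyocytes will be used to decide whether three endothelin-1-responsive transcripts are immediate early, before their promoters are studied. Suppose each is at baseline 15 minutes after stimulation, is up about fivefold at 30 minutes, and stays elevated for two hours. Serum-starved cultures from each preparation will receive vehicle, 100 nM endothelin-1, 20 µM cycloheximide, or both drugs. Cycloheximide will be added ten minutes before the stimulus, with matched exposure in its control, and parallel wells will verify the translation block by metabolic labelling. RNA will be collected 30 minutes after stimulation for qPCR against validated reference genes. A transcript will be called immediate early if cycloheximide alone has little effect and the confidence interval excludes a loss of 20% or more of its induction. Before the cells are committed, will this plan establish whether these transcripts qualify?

An immediate early transcript is one whose induction needs no new protein, so I need translation to be blocked when the signal arrives and a real response to be present when I collect. Ten minutes is a short pretreatment, but cycloheximide acts quickly, and the labelling wells will test the block directly. Collection at 15 minutes would miss the response, whereas at 30 minutes I have a fivefold rise to work with.

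Could a protein made in the first quarter of an hour be driving that rise? The timing alone cannot exclude it, but the drug would prevent that protein from appearing and the induction would fall. The elevation at two hours might depend on new protein even if the onset does not. That would not change the classification, and collecting later would only allow more time for the side effects of arrested translation.

Those side effects are my main concern about a false positive. Cycloheximide can activate stress kinases and stabilize short-lived messages, so RNA might accumulate in the combined treatment even though the endothelin response had been lost. However, the matched cycloheximide control should expose a drug effect of that size, and my rule requires it to be small. Some extra accumulation with both drugs would be unsurprising for an immediate early gene, but stabilization alone is a poor explanation for a fivefold rise that needs the stimulus. Validated reference genes make a shifting denominator unlikely too.

Precision is less certain. A 20% loss is only about a third of a qPCR cycle, and I have four preparations. Comparing treatments within each preparation removes much of their variation, but a true immediate early transcript could still miss my criterion. That would appear openly as a wide interval, and I would call it unresolved.

I will commit the cells as planned. I cannot guarantee that all three transcripts will get a verdict, but I can be confident that any that pass qualify, and take their promoters forward.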